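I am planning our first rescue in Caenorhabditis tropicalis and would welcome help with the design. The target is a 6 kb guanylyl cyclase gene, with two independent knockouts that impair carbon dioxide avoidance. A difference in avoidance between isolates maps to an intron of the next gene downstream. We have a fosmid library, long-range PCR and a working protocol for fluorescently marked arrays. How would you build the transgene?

Notice that your only guide to the regulatory DNA is a difference found outside the gene. It shows that outside sequence matters, but it cannot show where such sequence stops, because anything conserved between the parents goes undetected. In your case, a PCR product running from a short promoter through the neighbor's intron would seem to contain everything. It could still leave the sensory neurons without enough cyclase, making a correct assignment look mistaken.

Treat the mapped interval as something to include, with no assumption that it marks the edge of the rescuing DNA. C. elegans exp-1 has a behavioral variant within 8 kb of the gene, yet the span that restores social behavior is about 70 kb. This probably reflects dispersed enhancers or resistance to silencing. Whether your locus behaves similarly is unknown, so let the first injections test it.

Choose overlapping fosmids that extend some 25–40 kb upstream and downstream and contain the whole neighboring gene. Try about 10 ng/µL each with your marker, so that they can recombine in the array. Also inject each alone, the compact PCR product and the marker by itself. Run at least three assays on each of three lines per mixture. If a long span is needed, only the combination should restore avoidance. In that event, check that a disrupted cyclase fails to rescue, and trim one end at a time.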